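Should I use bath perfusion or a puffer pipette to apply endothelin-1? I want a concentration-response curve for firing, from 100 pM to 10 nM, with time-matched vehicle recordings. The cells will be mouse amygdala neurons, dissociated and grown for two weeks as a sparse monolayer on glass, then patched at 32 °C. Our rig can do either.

People often worry that bath-applied peptide won't penetrate, but a monolayer has no depth to cross.

What gives me pause is exposing an entire preparation to high doses, because harm to its supporting parts can imitate a specific effect. In pathway tracing, for instance, dying terminals possibly leak a gene vector, making its protein product seem to travel between neurons. With endothelin-1, the trouble arises in slices: at 1 nM or more, vessels contract, recordings destabilize, probably through movement, and spikes are lost. Slice work therefore stays around 200 pM.

That requires vessels, and your dissociated culture has none. The vascular ceiling doesn't apply, so local puffing would spare you nothing, while leaving the concentration at the cell uncertain. Use bath perfusion, which gives the defined concentrations a curve needs, and run your full range against vehicle.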